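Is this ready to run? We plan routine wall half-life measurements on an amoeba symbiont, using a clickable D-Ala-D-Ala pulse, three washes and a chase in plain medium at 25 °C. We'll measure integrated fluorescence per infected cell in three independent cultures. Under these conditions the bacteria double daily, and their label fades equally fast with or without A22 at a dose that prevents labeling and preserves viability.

Reading a loss rate from the amount remaining works only if little is coming in, because continued input makes loss look slower. That matters for intracellular bacteria. In *Chlamydia trachomatis*, probe that survives washing is built into the wall and keeps the total steady despite fast turnover.

If that were propping up your signal, stopping incorporation would make it fade faster. Your A22 dose does stop incorporation, and the decay is unchanged, so relabeling is not appreciably affecting the curve under these conditions.

Go ahead with the plain-medium chase. Subtract background, keep the integrated measurement so that bacterial division doesn't count as loss, correct for any dilution as the amoebae themselves divide, and fit each culture to A·exp(−kt) + C. The half-life is ln(2)/k.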